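A microbiologist would naturally assume that the purest lactoferrin inhibits yeast best. Yet this milk protein can be much more potent as a dairy powder, probably because the powder contains active fragments that the intact product lacks.

Similarly, clotting factor X bought for binding measurements can carry traces of its active protease. These disturb readings with some viral vectors, possibly by cutting their coats, and create false differences. In each case, something unlisted shapes the result.

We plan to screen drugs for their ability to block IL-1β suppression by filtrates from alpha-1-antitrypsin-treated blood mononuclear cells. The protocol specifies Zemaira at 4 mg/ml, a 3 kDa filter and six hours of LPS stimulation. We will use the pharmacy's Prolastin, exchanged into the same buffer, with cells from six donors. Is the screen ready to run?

One manufacturer's protein is replacing another's untested, and purification leaves differences that concentration cannot capture. The counterpart of the fragments and the protease is here a chemical state of the protein itself, so cleaning up the stock won't help. The screen may have no suppression to block.

It isn't ready. Activity follows the free thiol at Cys232, its probable cause, which is plentiful after Zemaira's reducing purification and scarce in Prolastin. Expect roughly nothing from Prolastin, although oxidized protein is the active form against ATP-triggered release. Measure thiols per molecule after buffer exchange, choose a thiol-rich lot, and confirm suppression in a pilot before adding any drugs.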